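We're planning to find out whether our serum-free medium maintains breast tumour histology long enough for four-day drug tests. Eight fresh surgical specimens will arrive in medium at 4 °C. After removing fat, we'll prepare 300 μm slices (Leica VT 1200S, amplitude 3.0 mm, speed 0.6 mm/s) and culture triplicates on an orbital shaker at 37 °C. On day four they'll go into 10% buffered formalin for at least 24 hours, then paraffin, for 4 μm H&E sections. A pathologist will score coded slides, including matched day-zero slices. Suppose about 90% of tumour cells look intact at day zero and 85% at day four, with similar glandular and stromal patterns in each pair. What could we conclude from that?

One thing to consider is that the percentage describes only the cells still present, so cells that died and disappeared could flatter day four. To conceal serious deterioration, though, a substantial share would have to vanish without leaving debris, emptied glands or thinned tumour nests. Clearance of dead cells is limited in slices, and your pathologist sees similar architecture in matched pairs, so that is unlikely.

I also considered whether the slice centres might run short of oxygen. At 300 μm with shaking, the diffusion distance is only about 150 μm from either face, which is reasonable. Substantial starvation would show as central necrosis in sections taken through the interior.

You could conclude that your medium, under these culture conditions, maintains breast tumour histology well for four days, with only about a five-point fall in intact-looking cells. That supports going ahead with four-day drug tests using morphological endpoints, comparing treated slices with day-four vehicle slices from the same tumour and expecting roughly 15% background damage. Proliferation is a separate property, so add Ki-67 on these blocks if you later test drugs that depend on cell division, but your histological conclusion stands without it.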